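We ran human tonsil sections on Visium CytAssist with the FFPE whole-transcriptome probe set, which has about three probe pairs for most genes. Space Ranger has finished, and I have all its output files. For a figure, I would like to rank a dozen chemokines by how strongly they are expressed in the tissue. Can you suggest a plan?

Inspect the individual probes before ranking. Within a gene they can differ over a hundredfold, so a chemokine carried by one probe could read threefold below an equally abundant one with three.

Using the raw probe matrix, average each probe across all tissue-covered spots, including zeros. Drop probes below 0.2 of their gene's highest mean, also trying 0.1 and 0.3. Average the retained probes within each spot, then normalize.

This adjustment is unproven and does not measure absolute abundance, so compare it with the default ranking and flag chemokines that move.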